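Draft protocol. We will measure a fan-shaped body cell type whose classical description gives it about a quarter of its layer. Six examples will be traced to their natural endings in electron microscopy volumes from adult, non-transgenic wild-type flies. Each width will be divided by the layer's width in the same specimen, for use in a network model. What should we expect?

Comments. Shrinkage during embedding is the usual worry, but your ratio largely cancels it. More interesting is that you will call a partial arbor normal after viewing it by only one method. Where a method acts on living cells, all the examples can carry the same distortion. A split-GAL4 line can apparently shorten the arbors it labels, for instance, leaving a model short of connections.

That requires a driver in the living neuron. Your flies carry none, and their contrast comes from stains applied after growth has ended. Expect roughly a quarter, if the classical description is accurate, and proceed as drafted:

1. Identify each cell by its soma, tract and other arbors.
2. Measure arbor and layer along the same axis, and calculate their ratio.
3. Enter the measured coverage in the model without adjustment.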